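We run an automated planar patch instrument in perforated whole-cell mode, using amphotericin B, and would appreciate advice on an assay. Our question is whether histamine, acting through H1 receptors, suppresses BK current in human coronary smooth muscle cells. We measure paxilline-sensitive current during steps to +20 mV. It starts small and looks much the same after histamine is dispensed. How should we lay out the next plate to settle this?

Perforated recording controls voltage but leaves calcium free to rise, so histamine could be stimulating and suppressing BK simultaneously. Program 1 µM ionomycin as your first addition, in saline with 1.8 mM calcium. Once current stabilizes, dispense histamine or vehicle, both containing ionomycin. Finish with paxilline to isolate BK current, and compare 1 − I(after)/I(plateau) between groups.

Elevated calcium enlarges the current and sustains calcium-dependent signaling that calcium-free solutions might interrupt. This adapts a cell-attached approach, so verify by imaging that histamine adds no further calcium rise in your cells.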